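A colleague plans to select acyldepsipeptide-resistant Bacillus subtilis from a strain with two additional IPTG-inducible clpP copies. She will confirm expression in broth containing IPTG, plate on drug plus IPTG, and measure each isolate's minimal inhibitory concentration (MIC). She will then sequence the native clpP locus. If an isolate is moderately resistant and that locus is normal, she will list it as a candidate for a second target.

A quick result from this plan would present added-copy clpP mutants as evidence of a second target. Those mutants have exactly the profile she wants: a normal native locus and an MIC far above the parent's but well below that of native-copy mutants.

Nor will resistance be especially rare. This kind of strain gives roughly the single-copy frequency, about one colony per million cells, with only one copy mutated in each clone. She should plan for that yield and first plate independent cultures of parent and induced strain at the same multiple of their respective MICs. Similar counts per viable cell mean the copies are not masking resistance.

Her expression check also needs samples with and without both IPTG and drug. During exposure, the native copy is induced and supplies most of the ClpP, however strong the others looked beforehand.

Undetected changes elsewhere could contribute in added-copy mutants, but intermediate resistance does not demonstrate them. I would approve the plan once it includes sequencing all three copies and their promoters in every resistance class.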